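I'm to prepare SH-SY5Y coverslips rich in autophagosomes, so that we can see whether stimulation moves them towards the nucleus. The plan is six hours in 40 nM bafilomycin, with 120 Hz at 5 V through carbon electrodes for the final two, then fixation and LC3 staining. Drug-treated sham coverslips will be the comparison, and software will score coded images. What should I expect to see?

Biased scoring would be the obvious fear, but coded images and automated measurement deal with it. What bothers me more is that I'm using a drug to set a fixed background, then doing something else to the cells and assuming that the background stays put. If the second step disturbs it, I will be comparing different starting material and attributing the difference to whatever I meant to study.

My background is the stock of autophagosomes held up by bafilomycin. I couldn't have deduced the direction, but in these cells stimulation can take drug-elevated LC3-II down nearly to vehicle levels, for reasons that remain unknown. So I should expect plenty of LC3 signal in sham cells and quite possibly far less in stimulated ones. If peripheral spots happened to vanish first, I could mistake that for inward movement. I might also assume that anything vanishing in bafilomycin must be leaving by a route other than autophagy.

A trial stain of unstimulated coverslips would reveal none of this, so I'll check the block with stimulation running. I need vehicle and drug, each sham-treated and stimulated, with sister dishes for an LC3-II blot. The drug stays in, and I'll fix and lyse as stimulation finishes, before markers have a chance to rebuild. I'll also count spots per cell. If the drug's LC3-II increase is much smaller under stimulation, I'll record the block as unverified, and claim neither movement nor autophagy-independent loss from these images.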